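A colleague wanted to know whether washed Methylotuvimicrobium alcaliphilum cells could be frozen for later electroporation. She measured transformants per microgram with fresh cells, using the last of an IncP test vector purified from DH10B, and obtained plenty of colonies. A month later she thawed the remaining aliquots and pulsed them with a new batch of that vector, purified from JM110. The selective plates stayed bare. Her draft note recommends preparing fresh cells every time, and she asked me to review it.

These plates cannot tell us whether freezing did harm, because the DNA changed along with the cells. DH10B methylates plasmids through both Dam and Dcm, while JM110 has neither activity. Although many bacteria accept unmethylated DNA more readily, in M. alcaliphilum it can eliminate colonies even when the cells are fine.

I recommended making one large preparation in DH10B and reserving it for the whole storage test. She should pulse equal amounts into fresh and thawed cells, include no-DNA controls, and repeat this about three times. After verifying transformants by PCR, she can divide each count by the product of micrograms used and fraction plated. The ratio of thawed to fresh efficiency then measures the cost of storage.

Support for the host effect is still slim, so giving some fresh cells the JM110 batch would be a useful check.

She should also keep the recipient strain constant. The wild type carries a native plasmid that may impede IncP vectors however they are delivered, so a cured derivative could have a different baseline.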